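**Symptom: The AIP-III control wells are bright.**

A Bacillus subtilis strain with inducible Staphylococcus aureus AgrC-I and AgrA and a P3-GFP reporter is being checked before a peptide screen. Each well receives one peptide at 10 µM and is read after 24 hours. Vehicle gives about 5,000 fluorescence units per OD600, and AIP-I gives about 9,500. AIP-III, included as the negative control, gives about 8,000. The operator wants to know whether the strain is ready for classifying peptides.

**Cause.** Readings like these arise because AIP-III, although an inhibitor in group-I S. aureus, partly activates the same receptor in B. subtilis. About 70% of the cognate response is expected, so reordering the peptide is unlikely to help. Membrane composition may be responsible, but this is unproven. Separately, basal AgrA activity raises the baseline and narrows the window.

**Remedy.**

1. Use AIP-II as the specificity control, and expect that it may fall below vehicle. Retain AIP-III to show how high a native inhibitor can score.
2. Compare uninduced cells, induced cells and an AgrA-only strain to locate the background. Try less inducer, then recheck growth and both inhibitors.
3. Score blank-corrected fluorescence per OD600 as (sample − vehicle)/(AIP-I − vehicle), keeping negative values. Here AIP-III scores 3,000/4,500, or 0.67.
4. Screen every candidate both alone and against AIP-I. A rise alone with a drop in competition means partial agonism in this strain and possible inhibition natively.
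5. Titrate important hits and verify their direction in an S. aureus reporter.

The strain is usable, but brightness alone cannot identify a native activator.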